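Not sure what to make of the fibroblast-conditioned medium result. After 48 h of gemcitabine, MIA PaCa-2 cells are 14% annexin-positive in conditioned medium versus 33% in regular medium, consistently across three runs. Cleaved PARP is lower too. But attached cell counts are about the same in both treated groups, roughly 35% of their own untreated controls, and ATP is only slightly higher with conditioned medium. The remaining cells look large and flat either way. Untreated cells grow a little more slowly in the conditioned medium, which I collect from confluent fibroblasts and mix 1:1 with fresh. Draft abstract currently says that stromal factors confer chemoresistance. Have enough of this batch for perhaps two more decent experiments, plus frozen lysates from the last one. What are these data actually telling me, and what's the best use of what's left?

Your data show less apoptosis at 48 hours, but no gain in attached cells, so resistance is unproven. The large, flat cells suggest arrest, and death may simply be delayed. Equal counts this early could also hide real protection, because doomed cells are counted alongside true survivors. Partly spent medium could also blunt gemcitabine by slowing growth.

1. Test regrowth first. Treat for 48 hours in each medium, wash, and replate counted cells at several densities in regular medium for 10 to 14 days. Compare colonies per original well, normalized to matched untreated controls.
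2. Repeat that, adding MIA PaCa-2-conditioned medium mixed 1:1 as a depletion control, plus counts and annexin at 96 hours, including floaters. Seed so that untreated wells are still growing then.

Blot the lysates for gamma-H2AX and phospho-CHK1, where lower signals would suggest less drug action. For now, write "fibroblast-conditioned medium reduces gemcitabine-induced apoptosis at 48 hours," and claim resistance only if more colonies grow.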